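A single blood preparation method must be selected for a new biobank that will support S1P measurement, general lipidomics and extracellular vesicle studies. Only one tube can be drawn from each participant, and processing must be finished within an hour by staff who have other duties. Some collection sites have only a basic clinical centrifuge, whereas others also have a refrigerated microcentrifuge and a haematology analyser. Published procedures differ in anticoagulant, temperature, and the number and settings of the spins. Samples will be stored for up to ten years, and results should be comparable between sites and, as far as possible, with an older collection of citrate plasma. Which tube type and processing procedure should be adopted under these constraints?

Adopt 3.2% sodium citrate, spun twice at 2500 g for 15 minutes at room temperature. This is a widely used preparation for vesicle studies, removes most platelets that would distort S1P and lipid results, and matches the older collection's anticoagulant.

Fill the tube completely, invert gently and start spinning within 15 minutes, since red cells keep releasing S1P. Transfer the plasma, leaving about 1 cm above the buffy coat, spin again and leave the bottom 200 µL behind. Freeze 250 to 500 µL single-use aliquots at −80 °C within the hour. Both spins can run unattended.

Use the same procedure everywhere, with rpm calculated for each rotor, because extra spins at better-equipped sites would create site differences. If any centrifuge cannot reach 2500 g, replace it or validate a common lower setting, such as 2000 g for 10 minutes, then 20 minutes for the separated plasma. Put the longer spin second, because spinning citrate blood at 2000 g or more for 20 minutes may raise S1P slightly, possibly from packed red cells. Record processing times and haemolysis, and periodically send fresh plasma from each site for residual platelet counts, remembering that haematology analysers only detect gross contamination.

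EDTA would be preferable if lipidomics dominated and the older collection mattered little, as it avoids citrate's dilution. Before launch, process blood from 10 to 20 volunteers by both the old and new procedures to estimate the offset. Count platelets in these pairs too, since spin effects differ between labs and a gentler spin can give higher or lower S1P, depending on how many remain. Store pooled plasma aliquots to monitor drift over the ten years.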